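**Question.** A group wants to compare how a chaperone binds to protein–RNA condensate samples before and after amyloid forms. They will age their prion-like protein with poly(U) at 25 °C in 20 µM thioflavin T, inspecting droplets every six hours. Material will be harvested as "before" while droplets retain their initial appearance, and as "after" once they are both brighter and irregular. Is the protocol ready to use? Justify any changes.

**Model answer.** Samples are being sorted into stages by outward signs that have not been tied to the underlying transition. When a transition can proceed without those signs, late material gets an early label. Demanding two signs together makes this worse, since the absence of either blocks the call.

The signs here are brightness and shape, yet condensates can remain spherical, with no visible gain in thioflavin T staining, while the sample makes amyloid. Neither the cause nor the prevalence of this behaviour is established. The "before" tubes could therefore contain fibrils, and binding to them would be credited to fresh condensates. The "after" harvest might never be triggered.

The group should first establish a schedule from bulk kinetics. They should record whole-sample fluorescence every 15 minutes from mixing, in a sealed plate, with the temperature and agitation to be used for harvesting. The blank must contain both dye and poly(U). For curves that climb clearly above control drift, the half-time is when the signal lies midway between its fresh-condensate value and its plateau. They should collect "before" material just after mixing, ahead of any rise, and "after" material well beyond the half-time, on the plateau. Droplet brightening should be removed from the criteria altogether. Each harvest should instead be checked by negative-stain electron microscopy, which should show unbranched fibrils in the later sample that are absent from the earlier one.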